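A colloid chemist naturally assumes that a stiffening oil-water interface is adsorbing particles. Yet dense nanoparticles can simply settle on it, probably clumped by water entering the oil, and the instrument reads sediment as film.

Likewise, colonies from a ground-up lymph node suggest that bacteria entered its immune tissue, although they may have lodged in the capsule or attached vessels. Both measurements confuse "beside" with "within".

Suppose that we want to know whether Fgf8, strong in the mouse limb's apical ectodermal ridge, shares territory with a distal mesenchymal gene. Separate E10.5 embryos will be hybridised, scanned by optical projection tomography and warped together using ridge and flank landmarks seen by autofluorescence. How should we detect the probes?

Again, an unresolved boundary lets one compartment claim its neighbour's contents.

| Case | Neighbour | Credited to |
|---|---|---|
| Interface | Sediment | Adsorbed film |
| Node | Capsule bacteria | Immune tissue |
| Limb | Ridge signal | Mesenchyme |

The direction must be learned separately. When dark NBT/BCIP hides the ridge, its signal maps inward, creating false overlap where you might expect a gap. Poor landmarks and limited resolution probably both contribute.

Detect Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde from those embryos. This can reduce the overlap, but warping still can't reliably separate touching layers. Confirm any shared territory in sections or by double labelling one specimen.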